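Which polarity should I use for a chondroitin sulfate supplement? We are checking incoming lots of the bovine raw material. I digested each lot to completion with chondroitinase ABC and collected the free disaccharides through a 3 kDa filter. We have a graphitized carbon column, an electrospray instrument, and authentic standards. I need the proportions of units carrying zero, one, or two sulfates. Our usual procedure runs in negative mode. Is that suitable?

Yes, keep your negative-mode procedure.

Negative mode becomes a poor default when the sugar is still attached to a peptide that you must identify. It sequences peptides poorly, and switching polarity takes time from weak precursors. For those trimmed glycopeptides, one gentle positive-mode run can supply both the peptide and the sulfate total, because extensive sulfate loss occurs during collisional fragmentation and appears limited in the source.

Your filtrate contains free disaccharides. There is no peptide to sequence, so that drawback is absent, and these small acids form negative ions readily.

Use gentle source settings and extract the singly deprotonated ions at m/z 378.10, 458.06, and 538.02 for zero, one, and two sulfates. Also look for the doubly charged disulfated ion at m/z 268.51. Match retention times to your standards, and calibrate each species separately because their responses differ. Inject a sulfated standard alone to see whether it produces any lighter signal at its own retention time. Then divide each calibrated molar amount by the total to obtain your proportions.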